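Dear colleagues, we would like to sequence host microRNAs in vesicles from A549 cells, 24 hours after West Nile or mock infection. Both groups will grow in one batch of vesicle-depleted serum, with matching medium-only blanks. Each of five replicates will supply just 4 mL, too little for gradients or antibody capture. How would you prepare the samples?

The usual worry is RNA from serum, but your shared depleted batch and blanks already cover that.

What concerns us is that small volumes force a bulk collection, in which anything recovered with the target gets treated as part of it. If the extra material differs between groups, it imitates a biological change. Photosynthesis researchers see this when unequal amounts of loose pigment follow two purified complexes, making a mutant seem to have altered its built-in pigments.

Precipitating your medium would bring down virions along with vesicles. Short fragments of their genomes could use up reads, and any host RNA they carry would be reported as sorted into vesicles by infection.

Fortunately, West Nile virions tolerate heat less well than vesicles do. We would clarify at 5,000 × g for an hour at 4°C, add RNase A to 1 U/mL without detergent, and incubate at 56°C for an hour. Both are needed, because the enzyme cannot enter intact virions and heating alone leaves some viral RNA. We would then remove denatured serum protein at 3,000 × g for 15 minutes, precipitate the supernatant with ExoQuick-TC, and lyse in strong denaturant. Mocks and blanks get the same treatment. Please send spare medium first, under normal containment, so we can check plaques, viral RT-PCR and vesicle survival.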